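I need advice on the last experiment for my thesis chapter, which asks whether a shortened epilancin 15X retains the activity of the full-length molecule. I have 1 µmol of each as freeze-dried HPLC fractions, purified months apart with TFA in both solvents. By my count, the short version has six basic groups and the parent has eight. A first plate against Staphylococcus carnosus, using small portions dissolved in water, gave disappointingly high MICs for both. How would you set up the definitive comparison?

High readings for both peptides can originate in purification. Cationic peptides leave the column paired with trifluoroacetate, which remains after the free acid evaporates and follows them into the wells. There it is too dilute to influence the bacteria directly, but it can make an epilancin seem much less potent. Recalculating for salt weight will not undo that, and your two batches may carry different amounts. Spend four to five days exchanging both to chloride in parallel.

1. Put aside a little of each powder for comparison.
2. Work out the volume of 2 mM HCl. Multiplying µmol of peptide by the number of basic groups and halving gives one equivalent in mL. Two equivalents come to about 8 mL for the parent and 6 mL for the truncation.
3. Dissolve each in its acid, freeze in liquid nitrogen and lyophilize overnight until dry. Stay at 2 mM to protect the dehydroamino acids.
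4. Give both at least two further rounds in the same way. These repeated acid dryings matter most.
5. Dissolve the finished salts in sterile water and quantify them, since both recovery and formula weight affect the result.
6. Establish that each is intact by mass spectrometry. Residual trifluoroacetate needs its own measurement, by ion chromatography or fluorine NMR.
7. Prepare replicate twofold dilutions spanning 20 to 0.01 µM in brain-heart infusion broth, including the reserved powders at identical molarities. Inoculate to 10⁵ CFU/mL and incubate at 37 °C for 18 hours.

Look first for an MIC close to 0.16 µM for the exchanged parent. Attribute a loss of activity to truncation only if both exchanges are verified and the difference is reproducibly more than twofold. Why the counterion matters, and by precisely how much, is not established, so let your reserved material show its effect on the shorter peptide.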